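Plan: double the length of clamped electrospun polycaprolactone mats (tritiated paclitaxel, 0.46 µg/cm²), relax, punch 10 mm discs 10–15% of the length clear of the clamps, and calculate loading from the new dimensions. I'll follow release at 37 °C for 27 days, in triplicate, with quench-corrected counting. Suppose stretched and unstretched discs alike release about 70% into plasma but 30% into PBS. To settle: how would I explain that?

I'll start with the clamps, since uneven stretching could leave different amounts of drug in equal discs. Punching clear of them avoids the worst region, and the new dimensions correct for average thinning. To explain 70% against 30%, plasma discs would need over twice the drug of PBS discs. Unstretched discs show the same gap, so I can dismiss that.

Then I consider the label and the tubes. Plasma quenches scintillation, but that is corrected and would otherwise lower its counts. Tritium also follows breakdown products, so I am measuring released drug-derived material, which needn't all be intact. Paclitaxel can stick to vessel walls in PBS, although over half of the released drug would have to vanish there to explain the whole gap. Some loss is plausible, but the fibres offer a large surface and a bulk polymer that dissolves the drug, so I expect them to hold most of the remainder.

Finally, the media themselves differ. An unstretched disc holds only about 0.36 µg, but paclitaxel strongly prefers polycaprolactone to water, so release into PBS can stall even below saturation. Albumin and lipoproteins bind released drug, keeping its free concentration low, and also help wet the mat. Substantial polymer erosion in 27 days is unlikely.

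I would explain the result as partitioning: plasma is a much better sink for paclitaxel, and stretching has no detectable effect on the fraction released. Counting the dissolved discs and a solvent rinse of the tubes would confirm the balance, and adding albumin to PBS should move release towards the plasma value.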